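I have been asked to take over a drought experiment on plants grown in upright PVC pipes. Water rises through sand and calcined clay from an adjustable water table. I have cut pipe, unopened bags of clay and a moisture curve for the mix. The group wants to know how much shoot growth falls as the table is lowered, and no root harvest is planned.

Every result will be expressed against the wet controls, so I first need those to grow normally. With no roots to extract, I would be tempted to pour the mix straight in. However, bare pipe can leave soybean stunted and shallow-rooted in this arrangement, even with ample water. I will therefore fit a polyethylene sleeve in each rooting pipe, with its lower end open so the mix rests on the mesh and can wick. Borders get sleeves as well, because undersized neighbors would let in extra light.

I cannot name a mechanism, and the evidence does not extend beyond one soybean system. If we ever want to drop the sleeves, I will first compare shoot mass and root depth in replicate pipes with and without them.

The moisture curve only tells me that the clay moves water. Plants could still develop dead spots and die early in it, so I need time to grow some to maturity in this exact product.

At harvest, I will open a few controls to see how deep they rooted.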